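A microbiologist naturally assumes that replacing tyrosine with phenylalanine merely prevents phosphorylation. In one bacterial kinase, the replacement probably also breaks a contact between neighbouring subunits, just as phosphorylation does, so the mutant mimics the very state it should exclude. Any manipulation can mislead when its unplanned effect is read as its planned one.

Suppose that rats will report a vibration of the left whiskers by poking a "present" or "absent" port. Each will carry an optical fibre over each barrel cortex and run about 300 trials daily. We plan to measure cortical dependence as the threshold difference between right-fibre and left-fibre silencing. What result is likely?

The planned effect here is weaker sensation, and the counterpart of the broken contact is lost symmetry between hemispheres. In mice, contralateral silencing can promote "absent" and ipsilateral silencing "present", probably by tilting a downstream competition. If rats behave similarly, the control is not neutral, and the difference will overstate sensory loss. Even the mouse evidence is mixed, so test this suspicion as follows.

1. Interleave right, left, bilateral and laser-off trials at every amplitude, including zero.
2. Match light per fibre, and confirm comparable suppression by recording.
3. Fit bias and slope separately for each condition.
4. Check whether bias and false alarms move oppositely on unilateral trials and return to laser-off values bilaterally.
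5. If they do, report the bilateral slope loss as the sensory contribution.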